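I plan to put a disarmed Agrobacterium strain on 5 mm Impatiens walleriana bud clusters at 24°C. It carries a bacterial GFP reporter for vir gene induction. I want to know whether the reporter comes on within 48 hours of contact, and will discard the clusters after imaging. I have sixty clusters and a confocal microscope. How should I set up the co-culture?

Choosing when to stop takes care with an unusual tissue, because an ordinary stopping time can make a late response look like none. These very clusters transform poorly or not at all after two or three days. Anyone wanting transgenic shoots should give them six or seven, using barely damp filter paper to prevent overgrowth.

Your clusters may well be just as slow, but that matters only if the answer depends on events after you stop. You are asking what the bacteria do in the first 48 hours, and nothing on day six can change that.

Use an ordinary two-day co-culture. Immerse the clusters for 30 minutes, remove the suspension and incubate them in darkness. Image the bacteria at the start and at intervals through 48 hours, alongside bacteria on medium alone, and then finish.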